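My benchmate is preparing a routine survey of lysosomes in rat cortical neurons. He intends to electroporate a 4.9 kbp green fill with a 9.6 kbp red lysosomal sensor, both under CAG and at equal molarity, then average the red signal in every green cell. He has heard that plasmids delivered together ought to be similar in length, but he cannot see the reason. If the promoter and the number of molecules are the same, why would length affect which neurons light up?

The effect is clear in mouse cortex. The larger CAG plasmid labels later-born neurons near the surface, and the smaller labels both those and deeper ones. Cells expressing only the smaller plasmid lie about 30–40 μm deeper on average than double-labeled cells, with heavy overlap.

The cause is unsettled. One possibility is that tissue sieves DNA as a gel does, so that small molecules get farther into the progenitor zone. Another is that large plasmids enter cells or express less efficiently, and so fall below detection first where little DNA arrives. Either way, equal numbers in the pipette do not ensure that a neuron shows both signals, and matching sizes largely prevents the separation.

The weak point in his plan is that it counts every green cell as a sensor-expressing cell. The size effect is untested in rats, so he should treat it as a possible confound. Green cells without sensor would pull down his average and could make deeper neurons seem poor in lysosomes. I would revise the work as follows.

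1. Add noncoding DNA to the fill's backbone until it is about 9.6 kbp. This is the change that matters most.
2. Keep the preps on ice and inspect them uncut on a gel.
3. Prepare equimolar mixes, with no more than 4 μg/μL of DNA in total.
4. Inject the lateral ventricle and use the lab's usual rat age and pulse settings.
5. In the first litter, put the original pair in one hemisphere and the matched pair in the other, since he will want to know whether the lab's other rat constructs need rebuilding too.
6. Within each brain, compare the fraction of labeled cells that show both colors.

If rats behave like mice, the original pair will co-label less and should be retired. He should plan the lysosome survey with the 9.6 kbp fill.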